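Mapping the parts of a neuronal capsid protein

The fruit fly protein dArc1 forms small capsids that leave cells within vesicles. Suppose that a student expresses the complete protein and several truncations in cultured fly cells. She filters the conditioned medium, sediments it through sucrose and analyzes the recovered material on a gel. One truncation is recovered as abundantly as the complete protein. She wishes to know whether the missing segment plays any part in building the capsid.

Abundant recovery does not establish assembly, because aggregates carried on membranes may also cross the filter and cushion. Before declaring a segment dispensable, examine thin sections of producer cells by electron microscopy, with complete protein and empty vector as controls. Include truncations that pellet normally. Where a band has no corresponding capsids, image the pellet as well. Evidence for such misleading bands is narrow and comes from Gag, so each construct needs its own inspection. Until capsids are seen, report only that the protein is released in pelletable form.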